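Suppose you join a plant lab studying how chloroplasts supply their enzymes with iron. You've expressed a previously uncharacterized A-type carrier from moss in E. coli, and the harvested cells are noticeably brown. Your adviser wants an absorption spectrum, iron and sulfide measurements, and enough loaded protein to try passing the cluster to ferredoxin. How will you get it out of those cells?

Most of you will say to use the glovebox. For mouse ISCA2, that's a good answer. But its relative ISCA1, with a His tag, can fall out of solution in there, and yet come through open air with nearly all its [2Fe–2S], ready to donate. Not every lab sees that, and mouse can't predict moss, so you find out. Take one pellet and one set of buffers, and purify half inside and half outside.

Now, what do you look at first? You look at the spectra. Oxygen can leave plenty of iron bound while changing what you have. In yeast Fep1, for instance, it can shift some cluster onto different cysteines. So if your spectra differ, stay inside.

If they're alike, count clusters. For one [2Fe–2S] per dimer, halve your moles of soluble monomer and multiply by the lesser of iron and sulfide per monomer. The bigger number wins.

And if only the outside sample survives? Grow induced and uninduced cells on iron-57, and check the cluster type by whole-cell Mössbauer spectroscopy.

Wherever you end up purifying, exclude oxygen for the ferredoxin experiment.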